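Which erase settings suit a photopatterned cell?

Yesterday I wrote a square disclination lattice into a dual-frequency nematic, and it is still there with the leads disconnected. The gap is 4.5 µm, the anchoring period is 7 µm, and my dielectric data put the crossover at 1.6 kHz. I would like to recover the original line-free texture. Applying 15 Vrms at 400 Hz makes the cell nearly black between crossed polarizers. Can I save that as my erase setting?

Best answer: That dark image only tells you that most of the director is upright while the field is on. The lattice can keep enough of its structure to grow back in places afterward, even with a stronger drive. You need to destabilize the lines before the hold.

Set 8 Vrms at 5 kHz and lower the frequency steadily to 800 Hz without changing the amplitude. Take tens of seconds on your first attempt. Around 1.6 kHz, look for vigorous director fluctuations and lines coming apart. Remain at 800 Hz until the cell is largely vertical with no lines left, and only then cut the output. Stubborn lines call for a slower ramp or slightly more voltage, although excess voltage heats the cell and raises the crossover.

Let the cell relax unpowered, and remove the polarizers for a second look, since they can hide fine lines. Isolated boundaries between shifted domains are fine, whereas lattice patches mean failure. The best ramp speed is not established, so repeat the write and erase cycle before saving your settings.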